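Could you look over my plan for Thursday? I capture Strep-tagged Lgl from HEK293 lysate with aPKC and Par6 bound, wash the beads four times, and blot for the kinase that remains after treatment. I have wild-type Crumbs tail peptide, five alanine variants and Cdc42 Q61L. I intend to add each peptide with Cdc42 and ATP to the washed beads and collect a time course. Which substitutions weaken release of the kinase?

Load the beads with Mg-ADP first. Washed complexes behave as mostly nucleotide-free, so ATP alone strips roughly four-fifths of the kinase within minutes, even when cool. That bypasses the slow ADP departure that Cdc42 and Crumbs appear to accelerate, and all six peptides could look alike.

Incubate in 10 µM ADP, 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and bring the beads to 16 °C. Try 10–15 minutes and leave the ADP in, though both choices need checking. Take time zero, add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then immediately add 100 µM ATP. Sample at 2.5, 5, 10 and 15 minutes, promptly separating and washing the beads.

Normalize aPKC/Lgl to time zero, fit F(t) = P + (1 − P)exp(−kt), where P is the plateau, and compare k(1 − P) against ATP alone.

ADP occupancy is inferred and variant ranking is untested, so first confirm that loading suppresses ATP-only release and wild-type regulators restore it. If every variant matches wild type, lower the peptide concentration.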